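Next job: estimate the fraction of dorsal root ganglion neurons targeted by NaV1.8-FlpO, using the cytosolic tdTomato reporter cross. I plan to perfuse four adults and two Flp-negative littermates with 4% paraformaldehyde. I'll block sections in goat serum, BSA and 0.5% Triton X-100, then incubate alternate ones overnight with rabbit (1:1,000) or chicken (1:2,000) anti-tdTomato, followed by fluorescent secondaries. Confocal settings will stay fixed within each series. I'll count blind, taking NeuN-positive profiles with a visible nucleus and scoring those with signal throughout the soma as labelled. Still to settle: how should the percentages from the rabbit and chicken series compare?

Both antibodies are detecting the same protein in alternate sections from the same ganglia, so a real difference would require one to push cells across my scoring threshold more often. The reporter should make that difficult. Once Flp has recombined it, tdTomato is driven by the reporter's own promoter, so cells tend to be either bright or negative regardless of their current NaV1.8 level. The different dilutions may change brightness, but should change few calls, and overnight incubation with Triton should give adequate access in ordinary sections.

I do wonder about satellite glia, which wrap each neuron so tightly that signal in them can look neuronal. If one antibody picked up glial reporter or bound nonspecifically at cell edges, could it inflate that series? I don't expect a NaV1.8 driver to label these glia appreciably, and in any case they would give a rim around a dark centre. I'm requiring signal throughout the soma in a NeuN-positive profile cut through the nucleus, which excludes both rims and grazing cuts through the sheath. With confocal sectioning, very few such cells should be miscounted.

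Diffuse background or autofluorescence could fill a soma more convincingly, but it would have to approach the brightness of a strongly expressed reporter. The Flp-negative littermates, stained with each antibody, will show that level and let me set a threshold for each series. Counting nuclear profiles may slightly favour larger neurons, but it does so equally in both.

I therefore expect the rabbit and chicken percentages to be essentially the same, within roughly a few percentage points of sampling variation and with no consistent direction across mice. One series may look brighter or have more edge staining without yielding more labelled neurons. I'll compare the two within each animal and, given that agreement, pool them into one estimate per mouse.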